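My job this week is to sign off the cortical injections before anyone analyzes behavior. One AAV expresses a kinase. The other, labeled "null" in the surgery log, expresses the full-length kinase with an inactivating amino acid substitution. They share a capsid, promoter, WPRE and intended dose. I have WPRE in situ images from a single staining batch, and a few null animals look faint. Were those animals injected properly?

The word "null" makes me pause. A vector with no open reading frame tends to give sparse dots where its coding partner fills cells, probably because its RNA stays nuclear or is cleared sooner. With that kind of control, I couldn't take faintness as evidence of underdosing.

This null, though, is translated into a full-length protein. It has lost enzyme activity, but its reading frame is intact and its transcript is almost identical to the active one. I therefore have no such reason to expect weaker labeling, and our ordinary density check is appropriate.

I'll code the images so that I can't see the groups, outline the same cortical region at matched levels, subtract background and average the density for each animal. Then I'll apply our existing placement and intensity criteria to both groups alike.

For any animal that falls short, I'll look at the needle track, section quality and surgical notes. If the staining is sound, I'll treat the low signal as probable poor delivery.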